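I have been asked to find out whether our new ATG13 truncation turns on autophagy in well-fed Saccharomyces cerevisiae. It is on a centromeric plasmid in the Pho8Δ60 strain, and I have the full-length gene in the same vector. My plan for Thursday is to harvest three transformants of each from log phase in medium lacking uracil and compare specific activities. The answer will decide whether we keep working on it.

A near tie on Thursday would not justify dropping it. Plasmid-borne Atg13-44A is active, yet barely beats wild type in dividing cells. Hydroxyurea (HU) lifts its signal sharply without moving wild type. That is one allele, so I will have to see whether our truncation does the same.

I will dilute every culture to OD600 0.3 and make three flasks: untreated, nitrogen-starved, and 200 mM HU from a fresh 2 M stock. I will track OD and assay at four hours. Eight could give more signal, but continued TORC1 activity is established only at four.

What could I claim? Probably arrest lessens the dilution of activated enzyme, though the drug might also push a sensitized mutant into more autophagy. So I cannot quote the HU value as normal flux. Claiming induction without HU requires an untreated difference, in activity or in autophagic bodies in pep4Δ cells.

If wild type climbs too, I will call the comparison confounded. If only the truncation climbs, I will keep it and test that the signal needs Atg17 but not Atg19.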